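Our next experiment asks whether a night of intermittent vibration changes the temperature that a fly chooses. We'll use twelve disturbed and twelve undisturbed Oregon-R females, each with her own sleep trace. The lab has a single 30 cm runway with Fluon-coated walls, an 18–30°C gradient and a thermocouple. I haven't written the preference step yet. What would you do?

You are measuring a passing state in subjects that have to wait their turn. Any unnecessary time spent on one lets the effect fade in the rest.

Sleep disruption raises preference by only about 1–2°C, and the shift can fade within two hours after total deprivation, though it can last six or more after prolonged fragmentation. Adopting the 20–30 minutes used for groups would stretch testing over eight hours or more, during which your effect might fade and preference would rise with the time of day, blurring the comparison.

Use three minutes. A fly tested by herself has settled by about then, and staying for 10–20 changes the answer little, so tracking is unnecessary. Take one thermocouple reading where she sits, remove her and recheck the gradient. At five minutes per cycle, all 24 fit into two hours. Alternate the groups, and stagger the vibration schedules so that recovery time is equal at testing.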